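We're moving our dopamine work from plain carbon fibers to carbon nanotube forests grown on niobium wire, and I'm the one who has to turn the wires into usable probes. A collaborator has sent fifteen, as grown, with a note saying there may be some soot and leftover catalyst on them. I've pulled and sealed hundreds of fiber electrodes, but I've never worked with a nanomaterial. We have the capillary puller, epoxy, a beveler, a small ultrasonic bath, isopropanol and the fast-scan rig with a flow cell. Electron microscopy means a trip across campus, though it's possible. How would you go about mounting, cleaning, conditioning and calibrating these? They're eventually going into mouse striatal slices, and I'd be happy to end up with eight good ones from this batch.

I'd mount them in glass much like your fibers, clean them by soaking, and condition them electrochemically. Keep them out of the ultrasonic bath, which can strip the forest from the niobium, and don't bevel or wipe the coated region. Take two through the whole process before committing the rest.

- Inspect all fifteen optically for bald patches, handling only the bare ends and cutting them in a ventilated enclosure. One SEM trip comparing an as-grown wire with a finished pilot is worthwhile.
- Cut a pulled capillary back until it clears the wire, then feed the bare end in through the tip so the forest never scrapes glass. Leave about 100 µm exposed. Scrape the back end to remove oxide and connect with silver epoxy.
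- Seal with minimal, slightly thickened epoxy, because thin resin wicks into the forest and buries it. Cure fully.
- Soak in still isopropanol for about ten minutes, then in deionized water. Keep the tips wet afterward, since drying can clump the nanotubes. I'd skip acid unless metal redox peaks persist, in which case ask which catalyst was used and test dilute acid on one wire.
- Cycle from -0.4 to 1.3 V at 400 V/s and 60 Hz for about 15 minutes, then at 10 Hz until the background settles. Start at low gain, as the background may be much larger than a fiber's. If it saturates, reduce the exposed area or scan rate.
- Calibrate in triplicate with fresh dopamine from 0.1 to 5 µM in your slice buffer, and check ascorbate and a pH shift. Use your recording frequency, since dopamine trapped in the forest changes the response.

Keep probes with stable backgrounds and repeat injections within about 10%. A tiny background suggests poor contact or buried nanotubes, while a steadily growing one suggests a leaking seal. Record rise times so you don't mistake a slow probe for slow uptake, and recalibrate after each slice experiment.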